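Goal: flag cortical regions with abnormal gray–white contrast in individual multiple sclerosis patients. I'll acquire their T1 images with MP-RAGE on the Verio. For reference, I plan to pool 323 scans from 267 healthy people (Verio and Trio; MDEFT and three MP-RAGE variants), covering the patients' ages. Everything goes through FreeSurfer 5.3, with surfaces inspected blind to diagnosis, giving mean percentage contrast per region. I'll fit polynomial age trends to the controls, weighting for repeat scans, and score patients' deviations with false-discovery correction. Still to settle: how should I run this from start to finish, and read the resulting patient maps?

Your patients will all share one acquisition, while your reference averages several. Gray–white contrast depends directly on inversion time, flip angle and sequence design, so differences between MDEFT and MP-RAGE, or even among MP-RAGE variants, can readily match or exceed disease effects. An offset of just one healthy standard deviation would seriously distort individual scores. Pooling shifts the expected mean, creating shared false abnormalities, and widens the spread, hiding real ones. If protocols differ in age coverage, it also bends the age curves. Surface inspection, repeat weighting and false-discovery correction fix none of this.

As planned, your maps would therefore mix acquisition with pathology. Start by choosing the Verio MP-RAGE variant with the most age-appropriate controls and scan patients with exactly that protocol and coil. Use those controls as your reference, recruiting more if needed. Other scans can inform age trends if you model regional protocol offsets and variances, ideally checked in people scanned both ways. A protocol used only in patients cannot be separated from disease.

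Then run FreeSurfer and your inspection, checking surfaces near juxtacortical lesions. Fit age and sex, score against prediction intervals, and correct across regions within each patient. Before reading patients, score matched controls with all their own scans held out, confirming that deviations centre on zero and flags are rare. Only then read a flagged region as unusual contrast for that age. Compare it with FLAIR, since the change may arise in either the cortex or the underlying white matter.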